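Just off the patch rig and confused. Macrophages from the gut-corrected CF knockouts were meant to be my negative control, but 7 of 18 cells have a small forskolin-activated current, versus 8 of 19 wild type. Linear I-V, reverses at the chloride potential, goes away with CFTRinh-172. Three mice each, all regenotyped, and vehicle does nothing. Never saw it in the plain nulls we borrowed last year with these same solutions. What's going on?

This is most likely real CFTR, expressed from the rescue transgene. Gut-corrected mice usually carry human CFTR under the intestinal FABP promoter, but their macrophages express it too. That would fit the current's properties, its wild-type frequency and its absence in plain nulls, and the mice would still genotype as knockouts.

Use plain nulls as your negative control, since fresh gut-corrected stock is unlikely to help. Frozen marrow from last year's lender would get you there without shipping mice. Any normal responses you've seen in the gut-corrected macrophages also need repeating in nulls before you call them CFTR-independent.

To confirm expression, run human-specific CFTR RT-qPCR on purified macrophages, with corrected intestine as the positive control and wild-type macrophages as the negative. If your primers recognise both species, sequence the product. Use DNase and no-RT controls, because the transgene is a cDNA and even junction-spanning primers can amplify it from genomic DNA. Use plenty of RNA, since very little transcript could support a small current.

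Test mouse Cftr across the targeted exon alongside it. Residual mouse protein is the next candidate if your allele is a hypomorph rather than the usual tm1Unc null. Another chloride channel is less likely, although CFTRinh-172 isn't fully selective, so confirm block at 1 to 5 µM.

Expression alone doesn't prove that the transgene makes working channels. If you need to establish that, patch knockout littermates with and without the transgene, blind and interleaved. If breeding is too slow, knock down human CFTR.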